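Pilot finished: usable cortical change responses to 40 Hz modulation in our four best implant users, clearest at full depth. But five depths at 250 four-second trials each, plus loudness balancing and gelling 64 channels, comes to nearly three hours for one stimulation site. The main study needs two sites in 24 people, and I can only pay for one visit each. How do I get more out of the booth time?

Reconsider the measure first. Many implant users show change responses only at full depth, so thresholds would be inflated or missing. The 40 Hz steady-state response usually survives shallower modulation, so look for it in your pilot's modulated segments.

Implant artifact mimics it. Use the contralateral mastoid against Cz and interpolate across each pulse before filtering, which needs unusually fast sampling above about 500 pulses per second. In each listener, add five minutes each at 34, 37 and 43 Hz at full depth. The phase slope should give a delay of 30 to 50 ms, versus near zero for artifact.

Then cut to three depths, say 25%, 50% and 100%, with 200 two-second segments of continuous modulation. Both sites take 70 minutes including phase checks, against your current 83 per site.

- Use about eight electrodes, including Fz, FCz, Cz, the contralateral mastoid and an eye channel. Keep 32 if your artifact removal depends on ICA.
- Balance loudness only at the retained depths, with two short adjustment runs each, while a colleague gels.
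- Interleave depths and alternate sites in short blocks, so fatigue affects them equally and an early finish leaves usable data.

With setup and breaks, expect about two hours. Before committing, reanalyze the pilot using only those channels and the first 100, 150 and 200 trials. Then try both sites in one or two average performers, because your best users probably flatter the method.

If you need thresholds, start at 100% and step down adaptively with an objective detection rule, treating the result as an upper bound on encoding threshold.

If artifact persists or you only need to compare sites, record change responses at full depth plus an unmodulated control, 300 trials each: one second steady, one modulated and half a second silent. Pilot this, since faster presentation can shrink responses. Continuous alternation can save more time, but analyze the two directions separately.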